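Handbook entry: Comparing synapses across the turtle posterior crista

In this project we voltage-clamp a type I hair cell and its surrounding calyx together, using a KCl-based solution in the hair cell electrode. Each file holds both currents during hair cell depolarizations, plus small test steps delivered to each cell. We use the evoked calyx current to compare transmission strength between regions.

1. Before measuring amplitudes, confirm membrane capacity transients and voltage-gated currents in the same sweeps' unsubtracted hair cell record. This matters most, because an unsealed electrode expels K+ when depolarized, imitating graded, fast-plus-slow transmission.
2. Compare calyx jumps at onset and offset, because expelled K+ gives symmetric ones.
3. Fit the calyx's relaxation after its own +10 mV step, because matching the evoked time constant within roughly 10% suggests artifact. This guide comes from mice, so check it against clearly intact turtle pairs.
4. Exclude sweeps lacking presynaptic membrane responses, since they cannot demonstrate transmission.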